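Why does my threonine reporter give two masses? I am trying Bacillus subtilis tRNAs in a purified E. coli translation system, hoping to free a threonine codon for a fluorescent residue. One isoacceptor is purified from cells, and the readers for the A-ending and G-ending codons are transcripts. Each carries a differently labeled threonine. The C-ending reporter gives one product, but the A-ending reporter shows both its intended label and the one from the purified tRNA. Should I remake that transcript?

Best answer: Label ratios measure how well a tRNA competes against the others present, so a perfectly good transcript can lose its matching codon. Native tRNAs can win even when mismatched, probably thanks to their modifications. Another batch of the same transcript would face the same disadvantage.

Instead, replace the cell-derived isoacceptor with a transcript too, and move to hyperaccurate S12 ribosomes. These discriminate against wobble G opposite codon A, but still allow wobble C there, so keep watching that codon.

Repeat the measurement on both mixtures. First show that the charged species are equally abundant, using MS on a derivatized, nuclease P1-digested sample. Supply roughly 5 µM of each to every reporter for 30 minutes at 37 °C, with threonine and its synthetase absent. Where products lie within four daltons, subtract natural isotope contributions. A reader's share is its remaining intensity over the total for all readers.

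This advice comes from E. coli leucine and valine work, so treat it as a prediction for your tRNAs. Choose a codon with a clear winner, then recheck with the fluorescent residue.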